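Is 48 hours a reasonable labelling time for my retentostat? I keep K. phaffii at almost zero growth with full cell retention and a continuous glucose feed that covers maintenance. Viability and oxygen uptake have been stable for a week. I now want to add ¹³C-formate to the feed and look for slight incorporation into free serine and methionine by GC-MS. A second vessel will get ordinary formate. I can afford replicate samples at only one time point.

Go ahead with the 48-hour harvest, and keep the glucose feed running unchanged until you sample. With steady metabolism and a continuous tracer supply, enrichment should rise towards a plateau, so allowing time for a weak signal to develop is sensible.

Long incubations become a problem when non-growing yeast must get all their energy from formate. Their free metabolites can gain label and then lose it, probably because starvation stalls assimilation while unlabelled biomass carbon keeps entering the pools. That situation calls for harvesting at around a day. Your cells have their maintenance needs met by glucose, so that reason for shortening the run is absent.

Quench and extract both vessels in the same way, correct for natural isotopes, and compare their M+0 fractions. Accept a decrease only if it exceeds both measurement error and replicate scatter. Glucose will contribute unlabelled carbon throughout, so the plateau may be low, but sampling sooner would not raise it. Include fragments without the carboxyl carbon to help distinguish direct incorporation from refixed ¹³CO₂.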